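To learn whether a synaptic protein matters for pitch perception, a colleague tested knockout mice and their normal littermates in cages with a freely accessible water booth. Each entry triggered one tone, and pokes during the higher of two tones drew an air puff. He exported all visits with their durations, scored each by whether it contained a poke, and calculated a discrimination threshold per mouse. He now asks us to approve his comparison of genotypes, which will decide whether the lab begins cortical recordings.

Very brief visits in self-paced tasks are often not attempts to drink. His scoring treats them as withholding, which raises false alarms and thresholds. If the knockouts simply dart about more, they could appear to hear worse, so the comparison has to wait.

He should plot safe-visit durations by genotype, with and without pokes, preferably from before punishment began. Provided a distinct peak of short, pokeless visits appears, he should settle on a cutoff spanning it and containing almost no pokes. Visits below it are removed whichever tone played and whatever the mouse did.

For each mouse and tone separation, he then recomputes withholding as (pokeless visits + 0.5)/(visits + 1), using punished visits for H and same-day safe visits for F. The threshold lies where z(H) − z(F) equals 1, z being the standard normal quantile function.

Since rapid exits can also be real avoidance, he should show the genotype comparison both filtered and unfiltered, tabulate exclusions by genotype and tone, and confirm that hit rates hold up. A deficit that survives both analyses and nearby cutoffs supports recording. One that vanishes on filtering may reflect activity.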